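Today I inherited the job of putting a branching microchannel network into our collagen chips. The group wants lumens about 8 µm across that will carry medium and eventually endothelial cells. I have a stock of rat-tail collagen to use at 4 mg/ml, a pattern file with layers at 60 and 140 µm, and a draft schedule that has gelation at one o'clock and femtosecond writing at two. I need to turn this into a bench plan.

I first need to consider what will hold these branches open. The laser makes a bubble that forces the collagen aside, and after that the gel is on its own. At an hour old it is likely to close as the bubble collapses, perhaps because crosslinking is incomplete. An immediate image would fool me by showing the gas. So the main correction is to put about 24 hours between setting and writing.

On the first day, I will treat the glass and PDMS with aminosilane and then glutaraldehyde to prevent detachment. I will cast the chips and some spares, set them thermally, record the time and keep them hydrated.

On the second day, I will calibrate on the spares, beginning with 800 nm, 1.2–1.4 W and the 40×, 0.8 NA water objective. Dose follows power over scan speed, so I can step through speeds to find where hairline tracks give way to lumens of roughly 8–10 µm. That may be near 2 × 10⁵ J/cm², but I need our own value. Each layer gets its own dose, or the deeper one will be narrower.

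Next I will write the network and allow up to two hours for the gas to clear. Then I will measure cross-sections by confocal reflectance and send 0.5 µm fluorescent beads through every branch, while there are no cells to block them. If branches are shut, I will look up the casting time before blaming the beads or adding pressure.

Seeding comes last. I will tune from 8 µm, knowing that tighter channels discourage entry and that 12 µm improves connections at the cost of single file.

The basis for 24 hours is only qualitative, and neither the mechanism nor the shortest wait is settled. Before trimming it or switching collagen, I will write one pattern at several gel ages and pick the youngest that reliably stays open and passes beads.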